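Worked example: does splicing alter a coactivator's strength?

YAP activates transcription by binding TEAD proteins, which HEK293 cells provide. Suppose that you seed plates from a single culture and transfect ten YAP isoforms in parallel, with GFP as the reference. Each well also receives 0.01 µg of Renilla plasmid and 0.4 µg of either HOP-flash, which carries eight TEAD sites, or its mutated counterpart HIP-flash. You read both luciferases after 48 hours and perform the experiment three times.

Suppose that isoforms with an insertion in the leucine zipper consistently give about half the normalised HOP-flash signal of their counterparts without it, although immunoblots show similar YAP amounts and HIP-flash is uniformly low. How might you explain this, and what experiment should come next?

Low HIP-flash shows that the signal depends on TEAD sites, and the immunoblots argue against unequal expression. Could varying TEAD2 levels produce the difference? All isoforms were tested in cells from one culture, so they share the same TEAD supply, and variation between runs would not repeatedly single out those with the insertion.

The zipper lies in YAP's C-terminal activation domain, away from its TEAD-binding region. The insertion therefore makes YAP a weaker coactivator, probably by disrupting recruitment of partner proteins. Next, fuse activation domains with and without the insertion to the Gal4 DNA-binding domain and compare them on a UAS reporter. A persisting twofold gap would place the defect in activation itself.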